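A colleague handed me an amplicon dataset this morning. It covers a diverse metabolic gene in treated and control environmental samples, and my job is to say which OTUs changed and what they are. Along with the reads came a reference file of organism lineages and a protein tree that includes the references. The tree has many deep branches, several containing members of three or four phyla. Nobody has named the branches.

Those mixed branches tell me that this gene's history disagrees with its hosts' taxonomy. If I train on the lineages as supplied, near-identical references will compete under different phylum names, and many OTUs will come back as just Bacteria.

I need labels that follow the sequences. With no published scheme, I will name the well-supported clades myself, assign each gene copy individually, and leave doubtful ones unassigned. Environmental clones inside clades can stay, with their ranks padded. Then comes the part that matters most: I will put the clade before every rank, giving `CladeA_Bacteria;CladeA_Phylum;` and so on to genus. An OTU can then earn a clade without earning a phylum.

I will make the OTUs with OptiClust at 97%, as greedy clustering could swallow variants that respond differently. For classification I will try a bootstrap cutoff of 50 and record the clade plus the deepest supported taxon.

I cannot assume the extra names are right. Held-out references will settle my cutoff, and I will check the important responders against the tree.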